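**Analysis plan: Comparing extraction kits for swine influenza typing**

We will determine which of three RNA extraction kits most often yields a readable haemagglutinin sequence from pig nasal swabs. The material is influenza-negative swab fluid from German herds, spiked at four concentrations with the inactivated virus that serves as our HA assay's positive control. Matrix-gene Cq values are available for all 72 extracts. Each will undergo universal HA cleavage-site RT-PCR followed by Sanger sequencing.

Every extract contains the assay's own control strain, so primer fit is already established. Naturally infected European pigs carry lineages that avian-validated universal primers can miss even at high load, and such samples warrant pooled lineage-specific pairs. Here the pigs supply only the background fluid. We will therefore retain the universal pair, sequence products in both directions and confirm their identity against the control. We will compare the proportion readable between kits at each concentration, investigating failures as poor RNA recovery or inhibition. These proportions will not predict typing success in field infections.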